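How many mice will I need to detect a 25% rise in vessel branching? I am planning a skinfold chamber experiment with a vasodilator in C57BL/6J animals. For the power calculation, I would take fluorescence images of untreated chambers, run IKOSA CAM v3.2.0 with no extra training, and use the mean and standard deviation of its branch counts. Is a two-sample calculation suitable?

The calculation is suitable, but get its inputs from hand counts. In untreated chambers like yours, that software reports as much as roughly ten times the branches a person finds. Matching lengths and tidy overlays do not rule this out. The likely cause is that wide vessels become meshes and single junctions get several marks, though people and software also count by different rules. Your vasodilator could therefore appear to add branches just by widening vessels.

Start by zooming in on the thickest vessels in the overlays to look for false junctions. Write down whether capillaries are included, then have one rater trace each image, skeletonize it and count junctions. Budget about twelve minutes per image. Average the fields within each mouse, and take the mean and standard deviation across mice.

Dividing the automated figures by ten will not rescue them, since the ratio varies with the tracer. Size the experiment from the manual baseline, and keep the same rater and rule for the experiment itself.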